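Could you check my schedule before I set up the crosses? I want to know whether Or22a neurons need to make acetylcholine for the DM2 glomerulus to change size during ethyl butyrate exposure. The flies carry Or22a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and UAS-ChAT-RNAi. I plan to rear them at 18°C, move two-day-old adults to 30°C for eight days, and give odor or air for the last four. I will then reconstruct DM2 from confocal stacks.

Keep your schedule. A long, hot induction in young adults is risky when it drives tetanus toxin light chain, which can injure axons and distort the volume being measured. That calls for older flies and a cooler, shorter shift. Your effector is an RNAi hairpin, so there is no toxin dose to limit, and gentler induction could simply weaken the knockdown. Use the eight days at 30°C, run a control hairpin alongside, and confirm that ChAT is reduced. Trace DM2 blind, then divide each volume by the median of air-exposed flies of the same genotype.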